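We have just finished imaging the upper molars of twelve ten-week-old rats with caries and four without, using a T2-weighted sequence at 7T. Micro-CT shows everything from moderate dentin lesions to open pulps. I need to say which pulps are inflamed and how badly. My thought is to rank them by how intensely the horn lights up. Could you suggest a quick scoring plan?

Score how far the brightness extends, because healthy horns also light up and peak intensity does not detectably increase with inflammation. First outline the normal bright area in your sound animals, then examine each carious tooth across neighboring slices. Treat horn-only signal as uninformative about early pulpitis, wider coronal signal as probable spreading inflammation, and focal darkness around an exposure as probably the most severe. This grading is not validated, so make sure separate sound teeth score negative and confirm it with histology, which you will need for early cases anyway.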